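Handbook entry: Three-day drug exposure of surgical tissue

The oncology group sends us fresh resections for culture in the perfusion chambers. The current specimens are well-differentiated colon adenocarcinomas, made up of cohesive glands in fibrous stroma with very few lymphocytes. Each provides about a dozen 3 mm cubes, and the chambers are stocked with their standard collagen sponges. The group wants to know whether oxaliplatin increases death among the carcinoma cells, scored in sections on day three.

1. Check the tissue type before mounting. Tonsil and lymph node shed immune cells and lose viability between collagen sponges, probably because those cells are loosely anchored, so they need embedding in 0.5% agarose. These specimens are cohesive glands with few lymphocytes. The cells being scored are attached to each other and to matrix, so that concern does not apply.
2. Fix a few cubes on arrival, because tumors often contain dead areas before any treatment.
3. Sandwich the remaining cubes between collagen sponges as usual. The sponges hold them in the flow, and there is no established advantage to agarose for this tissue.
4. Divide each patient's cubes between drug and vehicle chambers, mixing pieces from different regions so that local variation does not mimic a response.
5. Perfuse both chambers with the same medium volume and pump settings, since nutrient supply affects survival.
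6. Section on day three and compare carcinoma cell death with the same patient's vehicle control. This separates the drug's effect from death caused by culture.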